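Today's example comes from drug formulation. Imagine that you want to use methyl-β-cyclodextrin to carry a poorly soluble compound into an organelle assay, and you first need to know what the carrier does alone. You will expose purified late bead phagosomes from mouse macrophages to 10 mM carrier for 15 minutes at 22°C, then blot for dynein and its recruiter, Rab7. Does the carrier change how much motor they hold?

Compare each protein on its own, using the same number of phagosomes with and without carrier. Do that for independent preparations, and image both proteins on single phagosomes to see whether the pictures agree with the blots.

Why bother counting? This carrier pulls out cholesterol, and about half the Rab7 and flotillin leave too. You would expect dynein to follow its recruiter, but it stays, in a less clustered arrangement. Now divide an unchanged number by a halved one. You have just announced that your carrier doubles dynein, although it added none.

Nor can movement stand in for the measurement. Extraction reduces transport without detectable dynein loss, though that effect may have been established only in *Dictyostelium*.

The picture is mixed from one laboratory to another, so treat your first blots as a test of it. Should dynein fall with Rab7, count motor loss as a side effect of the carrier. Should Rab7 fall alone, give dynein per phagosome, and examine how it is arranged and how well it works before calling the carrier harmless.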